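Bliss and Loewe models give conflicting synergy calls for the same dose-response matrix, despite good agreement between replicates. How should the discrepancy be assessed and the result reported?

Report both results and describe the synergy as model dependent. With good replicates, the likeliest explanation is that the models ask different questions. Bliss tests against independent action, whereas Loewe tests against the drugs behaving like dilutions of one another.

I'd assess it in this order, starting with the single-agent curves because they usually explain the conflict.

1. Compare Hill slopes. For full-efficacy drugs with slopes near one, the models are fairly close at low effects. Steep curves tend to make Bliss the more generous model, while shallow curves favor Loewe synergy.
2. Compare maximal effects. Standard Loewe is undefined above the weaker drug's plateau, and packages handle this differently. Mask those wells, or extend the dose range if the plateau was never reached.
3. Check scaling and fits. Bliss needs fractional effects between zero and one, and has little room to detect synergy when either drug alone approaches complete inhibition. Use the same normalization and baseline correction for both models.
4. Compare the surfaces well by well. Matrix averages can hide local synergy, and scores of 9 and 11 around a cutoff of 10 hardly conflict. Bootstrap confidence intervals across independent experiments, ideally at least three.

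Keep the prespecified model as primary. If there wasn't one, say so and justify the choice by mechanism: Loewe for a shared target or pathway, Bliss for distinct actions. If unequal efficacies make Loewe unusable, MuSyC can separate changes in potency from changes in efficacy.

Show the single-agent curves, observed matrix and both score maps, with intervals, software version and settings. Add the highest single agent comparison at clinically achievable concentrations, since a combination can be useful without being synergistic. Suitable wording, if it matches your direction, is: "The combination exceeded Bliss independence over this dose range but was consistent with Loewe additivity."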